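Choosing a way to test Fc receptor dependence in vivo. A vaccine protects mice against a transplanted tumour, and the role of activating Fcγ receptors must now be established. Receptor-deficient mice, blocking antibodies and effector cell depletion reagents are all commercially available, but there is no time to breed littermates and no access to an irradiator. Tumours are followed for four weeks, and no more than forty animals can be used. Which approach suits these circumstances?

Buy FcRγ-deficient (Fcer1g knockout) mice and controls matched for substrain, supplier, age and sex. Use four groups of ten, vaccinated and sham-vaccinated for each genotype, and compare protection within genotypes. Co-house females or exchange bedding during vaccination, and check antibody titres and subclasses before challenge, since weaker immunisation or a different subclass mix could mimic an effector defect. If these differ, report only that the knockouts are less protected until you can show that the gap persists with the same antibody in both genotypes.

The alternatives suit narrower purposes:

- Transferring pooled immune serum into both genotypes is cleaner if serum is known to protect, because it bypasses FcRγ effects on priming. Donors count towards your forty.
- Blocking antibodies suit short experiments. Four weeks risks incomplete blockade and anti-antibody responses, and 2.4G2 also blocks inhibitory FcγRIIB.
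- Depletion is best saved for identifying the effector cells afterwards, since it cannot establish receptor dependence.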